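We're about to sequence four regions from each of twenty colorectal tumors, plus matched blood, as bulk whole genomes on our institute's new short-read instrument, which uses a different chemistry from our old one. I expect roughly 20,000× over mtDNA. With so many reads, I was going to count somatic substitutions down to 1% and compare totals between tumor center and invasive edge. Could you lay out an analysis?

Make 5% your working threshold, and let the mutation spectrum decide whether you go lower. In bulk tumor genomes, a 1% threshold can admit excess T>G substitutions despite very deep coverage, agreeing callers, a matched normal and reads on both strands. They are possibly artifacts, in which case they would inflate your regional totals. Whether your instrument yields them is unknown, so check its own output.

1. Call each region against blood with Mutect2 in mitochondrial mode and a tumor-normal caller based on SAMtools mpileup. Keep the shared calls, retaining those down to 1% for now.

2. Remove positions 513–525 and 3105–3109.

3. Require heteroplasmy below 1% in blood and at least two supporting reads on each strand in the tumor region.

4. Divide the calls into those at 1–5% and those above 5%. The upper group is your default set for counting.

5. Pool each group across patients and plot its substitution types by strand, with a separate panel for the control region. Expect mainly heavy-strand C>T and light-strand T>C, with the bias reversed in the control region.

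6. Compare the plots, as this is the step that settles the threshold. If the lower group gains T>G or loses strand bias, keep 5%. Do the same if there are too few calls to compare. If the spectra match, lower the threshold and confirm the calls that drive your conclusion in an independent library.

7. If faint regional mutations become the question in their own right, validate them in independent, error-corrected libraries before interpreting them.

8. Count center and edge at the same threshold and compare them within each patient. A 5% cutoff also removes real mutations beneath it, so a small total does not mean that low-level mutations are rare. State the result as the difference in mutations above your chosen threshold.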